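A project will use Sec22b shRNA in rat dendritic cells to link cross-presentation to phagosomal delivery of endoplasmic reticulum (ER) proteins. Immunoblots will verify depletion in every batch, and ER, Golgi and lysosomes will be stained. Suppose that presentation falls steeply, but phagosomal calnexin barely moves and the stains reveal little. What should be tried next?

Failed knockdown is the first thought, but the blots would expose that.

The tool removes something that several processes may rely on, so its effects need not come from the intended one. Replacing tail tyrosines in a bacterial kinase blocks phosphorylation but probably also separates its subunits, which can invert the conclusion. Here, insisting on a subtle ER defect could assign it damage done elsewhere.

In mouse cells, one Sec22b hairpin largely removes IRAP/syntaxin 6 storage endosomes without changing ER or lysosome markers. IRAP deficiency accelerates phagosome maturation and lowers cross-presentation even with ER delivery intact. Whether rat cells lose these endosomes must be checked.

Next, therefore, stain both markers with Sec22b and plot their intensities against it for individual cells. If the most depleted cells have least, give a 20-minute bead pulse and chase for zero or 40 minutes. Earlier phagosomal LAMP1 and Rab7, with faster antigen loss, would resemble IRAP deficiency.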